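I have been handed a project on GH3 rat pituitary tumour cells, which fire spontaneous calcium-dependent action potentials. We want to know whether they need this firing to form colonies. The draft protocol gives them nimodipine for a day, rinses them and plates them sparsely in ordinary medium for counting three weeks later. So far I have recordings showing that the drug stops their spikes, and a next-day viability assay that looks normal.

What will these cells be doing during the three weeks that decide the count? They will be free of drug, and possibly firing more than ever. Silenced neurons compensate by raising their excitability, then overshoot on release. If GH3 cells do likewise, the draft delivers a stimulus, and I could read extra colonies as evidence that firing restrains growth. I need the block to last until I count.

I will plate equal numbers in three arms: vehicle, nimodipine replenished at every feed, and one day of nimodipine followed by washout. All get identical rinses. The continuous arm answers our question, so I will confirm that it is still quiet just before a feed. Colonies remain my endpoint, since next-day viability can miss a slow effect. A non-excitable line will go through the same arms and should not respond.

To look for overshoot, I will blot for the activity marker phospho-CREB before treatment, during block and at several times after rinsing, with calcium imaging alongside. The precedent comes from tetrodotoxin in mouse lung cancer cells, where rebound was inferred from signalling and growth, so my drug and cells need their own check. I cannot simply rest them before plating, because nobody knows how long rebound lasts.

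If we move to animals, I will express the chloride channel PSAM4-GlyR with luciferase and compare cells with and without the channel, each given uPSEM817 or vehicle. First I must show that the ligand silences them, since their chloride gradient decides that. A starting mouse regimen is 0.3 mg/kg intraperitoneally, five days a week, with shorter gaps if withdrawal causes overshoot. I would dose from injection for seeding or from day three for outgrowth, and estimate the effect in a pilot.

If verified, continuous block lowers colony numbers and spares the non-excitable line, I will conclude that firing promotes growth, even if the rinsed cells outgrow vehicle.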